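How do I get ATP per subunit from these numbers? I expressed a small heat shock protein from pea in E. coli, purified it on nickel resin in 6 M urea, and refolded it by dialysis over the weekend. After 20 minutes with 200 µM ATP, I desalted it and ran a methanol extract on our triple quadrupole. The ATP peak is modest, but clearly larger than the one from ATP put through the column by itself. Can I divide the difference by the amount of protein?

You need another control first. Protein can keep ATP and ADP from E. coli through urea and dialysis, and your column blank contains no protein to reveal them.

Process the same batch without ever adding ATP, alongside plain buffer. For each nucleotide, calculate (protein with ATP − ATP alone) and (protein without ATP − buffer) in moles, dividing each by that sample's moles of recovered subunit. Report both values and their difference, claiming extra binding only beyond replicate uncertainty.

Evidence for such retention is limited and suggests traces, but traces could matter with your modest peak.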